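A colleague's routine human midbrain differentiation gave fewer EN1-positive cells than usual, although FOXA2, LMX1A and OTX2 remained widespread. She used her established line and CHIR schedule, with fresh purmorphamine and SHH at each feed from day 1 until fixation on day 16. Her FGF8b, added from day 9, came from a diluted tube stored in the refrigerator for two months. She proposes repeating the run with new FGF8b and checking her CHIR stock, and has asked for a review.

Go ahead with the reagent checks as proposed. Low EN1 beneath otherwise good markers can reflect Hedgehog stimulation ending too soon, typically when purmorphamine is dropped once FOXA2 has spread. Her cultures had it until fixation, so that explanation does not apply and a duration experiment is unnecessary. FGF8 and WNT activity are the sensible things to examine, particularly since dilute growth factors can lose potency in storage.

She should split one starting culture into three conditions. The first repeats the last run, the second substitutes fresh FGF8b at 100 ng/mL, and the third uses both fresh FGF8b and fresh CHIR. Plating density, Hedgehog treatment and fixation day should stay as they were.

She should then count EN1/LMX1A double-positive cells among all nuclei, staining an earlier successful batch alongside them. FOXA2 and OTX2 should be preserved, with GBX2 and KROX20 low. If a replacement restores her usual yield on repeat runs, she can discard the old stock. If neither helps, she should retitrate CHIR, aiming for a modest OTX2 dip without GBX2 induction.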